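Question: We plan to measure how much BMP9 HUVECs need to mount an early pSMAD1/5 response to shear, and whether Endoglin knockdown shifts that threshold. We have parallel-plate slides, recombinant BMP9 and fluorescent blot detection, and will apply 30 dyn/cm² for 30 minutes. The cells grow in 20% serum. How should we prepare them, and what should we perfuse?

Best answer: When you remove a protein that helps collect a ligand, the ligand supply can decide how important it looks. Endoglin knockdown blunts the 30-minute response in 0.2% serum, probably because BMP9 is scarce. In 20% it has no detectable early effect, and raises pSMAD1/5 after a day. Starved cells therefore mislead when they stand in for a normally supplied vessel.

You, though, are asking how little ligand will suffice, so scarcity is your subject. Growth medium already holds about 100–3,000 pg/mL BMP9, above the receptor's half-maximal point of around 50, and would hide the bottom of your curve.

Use the standard preparation. Starve for four hours without serum or growth supplement, then perfuse 0.2% serum with added BMP9 ranging from zero to well above 50 pg/mL. Include static slides at each dose, and compare the control and knockdown curves.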